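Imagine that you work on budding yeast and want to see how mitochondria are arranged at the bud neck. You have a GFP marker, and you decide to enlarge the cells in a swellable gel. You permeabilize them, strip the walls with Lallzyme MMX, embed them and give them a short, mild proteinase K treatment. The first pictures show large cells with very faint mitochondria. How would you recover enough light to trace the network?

Many of you will propose a protease inhibitor, since crude wall enzymes can attack proteins. Remember, though, that a fixed cell must have its protein network broken before it can swell. In fission yeast, Lallzyme's stray protease seems to share that work with a minimal dose of proteinase K. Take away its share, and cells expand poorly or unevenly.

So keep it working, and save your GFP in two other places. First, let no detergent touch the cells until the wall step is over. Second, polymerize with 0.05% fresh glutathione, which mops up radicals. Then start with proteinase K at a measured 3 U/ml for half an hour at 37°C, and find the smallest dose that enlarges cells and nuclei equally, about fivefold.

The mechanism is an inference even in fission yeast, and your species has a different wall. Run one tube with PMSF and one without, and measure size as well as brightness. Whenever you alter the wall digestion, titrate again, because you have probably altered the total proteolysis too.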